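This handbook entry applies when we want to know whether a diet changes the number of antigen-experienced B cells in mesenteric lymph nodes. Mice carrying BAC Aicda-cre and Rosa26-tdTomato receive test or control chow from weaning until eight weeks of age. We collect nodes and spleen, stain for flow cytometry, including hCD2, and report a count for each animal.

1. Stain each spleen for transitional T2 cells and record their Tomato⁺ fraction, b. Cre can act during B-cell development, so this estimates how much label cells carry before joining the mature pool.
2. Record the Tomato⁺ fraction, f, among mature non-germinal-center B cells in spleen and nodes. Labeled naive cells lose CD93 and recirculate, so neither a CD93 exclusion nor sampling a node removes them.
3. Calculate b/f for each mouse. This roughly gives the developmental share of labeling, assuming steady labeling and equal survival and, for nodes, equal entry. Near one, a plain Tomato⁺hCD2⁻ count mainly tracks naive cell numbers.
4. Count CD38⁺GL7⁻Tomato⁺hCD2⁻ cells as memory only with further evidence. Use IgM⁻IgD⁻ cells bearing IgA or IgG as the main endpoint, because switching independently indicates activation.
5. List IgM⁺ cells bearing CD73, CD80 or PD-L2 separately, and state that memory lacking these markers goes uncounted.
6. Repeat the T2 measurement for every diet, age and strain, since findings vary between laboratories. Cre-negative mice cannot substitute, because they never acquire this label.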